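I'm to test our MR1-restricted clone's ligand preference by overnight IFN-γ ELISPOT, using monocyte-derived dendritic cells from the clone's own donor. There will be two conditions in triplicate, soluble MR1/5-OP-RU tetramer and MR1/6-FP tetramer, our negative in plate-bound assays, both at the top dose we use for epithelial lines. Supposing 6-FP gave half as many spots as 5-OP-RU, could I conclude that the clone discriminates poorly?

The obvious worry is a reaction to foreign HLA, but both cell types come from one donor. What bothers me more is that my only baseline is itself a large dose of something. If a comparator pushes the readout the same way as the treatment, the gap between them shrinks. In E. coli, the arabinose used to switch on gene silencing can itself suppress a sugar-utilization target, probably through catabolite repression, so a matched control leaves little knockdown to measure.

My arabinose could be the 6-FP tetramer. Its silence on plastic concerns direct recognition, whereas dendritic cells take the reagent up. And since 5-OP-RU is half-maximal at around 0.2–1 pM with these cells, it would long since have plateaued. I could end up calling a selective clone indiscriminate.

So no, I couldn't conclude that. MR1/6-FP that is silent when plate-bound can stimulate at high concentrations with dendritic cells. Nobody knows why, and the evidence covers one clone, so I must look for the upturn with ours. I'll titrate both tetramers from well below 0.1 pM to the planned dose, taking background from dendritic cells plus T cells without reagent. Then I'll judge preference where 5-OP-RU gives a clear, unsaturated response and 6-FP stays at background.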